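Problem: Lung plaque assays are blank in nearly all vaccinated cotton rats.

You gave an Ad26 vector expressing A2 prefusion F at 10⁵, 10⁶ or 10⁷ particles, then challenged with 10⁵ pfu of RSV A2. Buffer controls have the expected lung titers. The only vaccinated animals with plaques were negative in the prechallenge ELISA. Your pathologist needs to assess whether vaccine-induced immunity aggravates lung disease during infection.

Cause: Protection against the matched strain is close to all-or-none, so antibodies and lung virus seldom occur together. Do not move to 10⁶ pfu. Responders will almost all stay protected, while alveolitis tends to climb with or without vaccination.

Remedy: Change the strain and the vaccine dose together.

1. Place most animals at 2×10⁵ to 6×10⁵ particles, weighted toward the bottom. At 10⁶ and above, cross-protection removes nearly all breakthrough even with a different strain.
2. After seven weeks, bleed them and give 10⁵ pfu of RSV B Wash 18537. Harvest lungs five days later.
3. Score plaque-positive animals with binding or neutralizing antibodies as their own subgroup. Compare them with mock-vaccinated, previously infected and formalin-inactivated vaccine controls, checking that the last show significantly more alveolitis than the other two.

Expect only about half the animals to qualify even at a good dose. The window may shift with your lot, so first test two- to threefold dilutions for roughly 75% seroconversion. Retain some protective doses, since enhanced pathology can occur without culturable virus.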